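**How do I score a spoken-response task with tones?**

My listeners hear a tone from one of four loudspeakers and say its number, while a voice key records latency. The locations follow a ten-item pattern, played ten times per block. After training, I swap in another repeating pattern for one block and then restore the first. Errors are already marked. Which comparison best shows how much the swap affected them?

**Best answer:** Your latencies come from listeners who keep updating their expectations. At the swap, their predictions fail, but these start shifting within two or three passes. Restoring the first pattern forces a similar readjustment. Block averages therefore dilute the slowing and can inflate the baseline you subtract.

Choose early and late windows of twenty trials beforehand. If predicting a location takes two previous tones, start the early window at trial 3. Then plot median correct latency for each pass through the last three blocks.

For each listener, get three things:

- The initial cost is the early swap median minus the late training median. Use the last training block's early window if breaks affect speed.
- Adaptation is the swap block's early-minus-late difference, less that of the last training block.
- Recovery is how the restored passes approach baseline. Keep the first three out of any drift correction.

Give the whole-block contrast too, and prefer it if the swap curve is flat. The windows are borrowed from sparse eye-tracking evidence, so check that curve carefully.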